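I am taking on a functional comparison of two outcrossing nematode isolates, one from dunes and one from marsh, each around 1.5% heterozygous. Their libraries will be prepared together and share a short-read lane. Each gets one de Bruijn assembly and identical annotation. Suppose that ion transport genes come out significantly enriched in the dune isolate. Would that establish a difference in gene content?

A sequencing batch effect is unlikely, given the shared preparation and lane.

Still, I would be comparing two inventories, each compiled by guessing which near-matches are one item. Such guesses can overcount or undercount, probably by splitting variants and merging relatives, and the errors need not spread evenly among categories. Split transporter alleles in the dune worm, or collapsed paralogs in the marsh worm, could produce my enrichment.

It would therefore establish little. A small parameter change can shatter a heterozygous assembly, adding about half in redundant fragments while losing real genes, and even contiguous drafts can give false enrichment.

I will assemble each isolate at adjacent settings and test enrichment between drafts of the same reads, with a 1 kb cutoff and false-discovery correction. Anything significant there is technical. I will also map reads back, remove duplicates, and compare depth and heterozygosity with k-mer expectations. Before believing the transporter result, I need those genes to show neither the low values of expansion nor the high values of collapse.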